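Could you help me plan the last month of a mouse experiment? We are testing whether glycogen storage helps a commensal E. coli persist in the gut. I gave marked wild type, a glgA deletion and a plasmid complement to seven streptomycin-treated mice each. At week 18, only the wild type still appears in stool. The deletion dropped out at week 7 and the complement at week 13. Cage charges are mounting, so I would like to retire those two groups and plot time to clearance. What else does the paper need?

Please keep those cages until the wild-type group finishes, because the paper needs cultures from inside those mice. Your plot would show when shedding became undetectable. Even after two or three months of blank stool plates, gut contents can hold ten to a hundred times the stool detection limit. Your complement might be near wild type internally, and your deletion might be missing from only part of the intestine.

Here is what I would do on the final day.

First, take a stool sample from every mouse immediately before necropsy. Collect the contents of the proximal small intestine, ileum, cecum and colon into individual tubes, avoiding carryover. Weigh each sample, homogenize it in a known volume, dilute it and plate it on your usual selective medium.

Next, convert the counts using CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Work out a limit for every tube by assuming one colony. For example, 20 mg in a 1 mL suspension, with 0.1 mL plated undiluted, gives a limit of 500 CFU/g.

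Then set each animal's stool result beside its four segments. Confirm the colonies from any mismatch, and call confirmed internal positives carriage without detectable shedding. Plate for the chromosomal marker too, since plasmid loss can mimic disappearance under plasmid selection. When nothing grows anywhere, write "undetected" and list the sites and limits.

Finally, show loads and the fraction of positive mice for each segment, comparing strains with Kruskal–Wallis and Dunn's tests. Give separate verdicts on rescue of shedding duration, internal load and regional distribution. With seven mice per group, take care not to present a nonsignificant difference as equivalence.

I cannot promise that your strains are still there, since this behavior is documented only narrowly. But if you discard those mice unsampled, their final carriage and its rescue will remain undetermined.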